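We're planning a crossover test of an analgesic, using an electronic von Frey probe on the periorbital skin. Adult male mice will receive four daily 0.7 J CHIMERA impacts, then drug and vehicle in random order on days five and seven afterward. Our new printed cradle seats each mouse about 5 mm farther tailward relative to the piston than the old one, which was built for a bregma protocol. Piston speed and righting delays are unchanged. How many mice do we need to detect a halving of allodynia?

Periorbital thresholds after repeated impacts can depend on a few millimeters of placement, whichever probe reads them. Sliding the mouse tailward moves contact toward its nose, where hits can delay righting as usual yet leave thresholds near sham. Your drug might have almost no allodynia to reverse, and using each mouse as its own control would not fix that.

1. Ink the piston and adjust the cradle until the mark is centered over bregma. Keep the energy at 0.7 J.
2. Pilot shams, bregma impacts and, if you hope to keep it, the forward position. Use your electronic probe on both dosing days, because evidence on placement is sparse and does not establish a time course.
3. For each day, fit threshold = sham mean + site effect, and obtain a confidence interval for the difference between sites.
4. Set the target drug effect, d, to half the deficit at your chosen site. For 80% power at two-sided 5%, start with about 8s²/d² + 2 mice, where s is the standard deviation of within-mouse differences between sessions.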